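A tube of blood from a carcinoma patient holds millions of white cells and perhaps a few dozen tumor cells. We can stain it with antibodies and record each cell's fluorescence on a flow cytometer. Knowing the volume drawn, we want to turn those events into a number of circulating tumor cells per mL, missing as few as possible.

Start from what a tumor cell experiences in blood. It is surrounded by leukocyte vesicles, which can give it CD45 within hours, without transcription. Some tumor cells also carry CD3, CD14 or CD16.

Define "lineage" as pooled CD3, CD14, CD16, CD19, CD20 and CD56, omitting any marker the tumor itself expresses, and measure CD45 separately. Live, nucleated, EpCAM-positive tumor cells then fall into three classes:

- A is lineage-negative and CD45-negative.
- B is lineage-negative and CD45-positive.
- C is lineage-positive.

Rejecting CD45 loses B and the CD45-positive cells of C. Rejecting lineage instead restores B but loses C. It follows that lineage-positive, EpCAM-positive events must be collected too. Because they include leukocytes and doublets, count only those verified by imaging and, ideally, copy-number profiling. For blood volume V in mL:

Tumor cells per mL = (A + B + verified C) / V.

These proportions vary between patients, so no fixed multiplier converts A into the total. Report each term with its healthy-blood background, particularly since B's purity is not established. EpCAM-negative cells and clusters remain uncounted.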